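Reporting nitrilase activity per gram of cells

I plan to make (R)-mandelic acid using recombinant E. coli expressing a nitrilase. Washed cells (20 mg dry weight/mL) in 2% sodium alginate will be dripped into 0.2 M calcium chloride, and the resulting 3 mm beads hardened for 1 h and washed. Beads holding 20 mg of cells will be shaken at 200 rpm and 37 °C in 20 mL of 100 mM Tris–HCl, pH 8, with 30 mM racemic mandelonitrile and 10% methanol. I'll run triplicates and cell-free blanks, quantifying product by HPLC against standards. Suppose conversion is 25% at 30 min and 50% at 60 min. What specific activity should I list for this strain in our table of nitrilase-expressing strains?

Let's follow the substrate. We start with 600 µmol and convert 150 µmol every 30 minutes, giving 5 µmol/min from 0.020 g of cells, or 250 U/g dry weight.

In the buffer, mandelonitrile reversibly splits into benzaldehyde and cyanide. At pH 8 this replenishes the R enantiomer, so in a closed vessel we lose little. At the other end, some mandelate stays in the beads, but 1 mL of gel in 21 mL holds only about 5%.

Between those steps, substrate must diffuse up to 1.5 mm through gel that consumes it at about 0.083 mM per second. If we take a rough diffusivity of 6 × 10⁻⁶ cm²/s, supplying that rate evenly needs a surface-to-centre difference of rate times radius squared, divided by six times diffusivity. That is about 50 mM. We have only 30 mM initially and 15 mM after an hour, with at most half in the R form, so the bead centres will run short.

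How much does that cost us? With an easily saturated enzyme and fast racemisation, we might lose only 10 to 20%, because most cells lie in the outer shell. With a Km of several millimolar or more, or slower racemisation, we could lose around half. The linear progress argues against the worst case, but two points are weak reassurance, since even first-order behaviour would give 44% at an hour.

So we can report 250 U/g only as the apparent activity of these 3 mm beads, with one unit being 1 µmol/min. It probably understates the strain and would compress differences between good strains. For the table, we should measure initial rates with free washed cells in the same reaction mixture, checking that rate scales with cell mass. Comparing intact with crushed beads would show how much diffusion costs.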